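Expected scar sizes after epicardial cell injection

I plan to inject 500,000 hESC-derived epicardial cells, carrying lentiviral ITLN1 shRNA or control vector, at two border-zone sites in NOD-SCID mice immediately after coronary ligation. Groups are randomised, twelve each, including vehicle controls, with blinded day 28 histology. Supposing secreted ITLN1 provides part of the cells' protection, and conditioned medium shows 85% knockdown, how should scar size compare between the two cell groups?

I start with what this design assumes. Knockdown comparisons were developed in stable cell lines, where removing one transcript leaves essentially the same cell. hESC-derived epicardial cells are more plastic and can drift towards a mesenchymal state, so I wonder whether a lost benefit could reflect altered cells. Both groups receive lentivirus, which matches the effects of transduction and handling. The hairpin itself would have to change identity or survival enough to remove a substantial share of the protection. That is possible, but ITLN1 is a secreted lectin with no established role in maintaining epicardial identity, and nothing here suggests such a change. Similar viability, WT1 and TBX18 expression, and differentiation capacity would be reassuring, while rescue with shRNA-resistant ITLN1 would address off-target effects.

The method also relies on knockdown lasting while the protein matters. Lentiviral silencing can occur in stem cell derivatives, and most injected cells will probably disappear well before day 28. However, much of the influence on scar size comes in the first days, when border-zone survival and inflammation are being decided. An integrated hairpin giving 85% knockdown is unlikely to fail that quickly, and the remaining 15% would hide the effect only if it nearly saturated the response.

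Finally, I ask whether the host can respond. NOD-SCID mice lack functional T and B cells and have some innate defects, but they retain the cardiomyocytes, fibroblasts, neutrophils and macrophages through which a secreted factor could act. That may affect the size of the benefit, but gives me no reason to expect it to vanish.

I therefore expect larger scars with ITLN1-knockdown cells than with control-vector cells. The likeliest order is control-vector cells smallest, knockdown cells intermediate and vehicle largest, because residual ITLN1 and the cells' other products should preserve some protection. The gap between cell groups should be only part of the full benefit over vehicle, so it may be modest relative to ligation variability.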